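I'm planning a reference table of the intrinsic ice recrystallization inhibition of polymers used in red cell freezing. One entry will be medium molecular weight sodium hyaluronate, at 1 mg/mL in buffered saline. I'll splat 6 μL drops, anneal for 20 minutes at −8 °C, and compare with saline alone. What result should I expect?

**Best answer:** You are measuring a substance away from the mixture in which it is used, and that can mislead when the result is taken to describe the mixture. Hyaluronate can inhibit recrystallization in the presence of sheep red cells while doing nothing detectable alone, so a cell-free negative couldn't tell you how it protects blood.

Your table, though, lists intrinsic activity. That means what the polymer does by itself, and a cell-free assay is the right way to measure it.

Expect grains about the same size as in saline. Run at least three independent replicates, average the ten largest crystals per field, and enter the ratio of polymer to saline, which should be close to one.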